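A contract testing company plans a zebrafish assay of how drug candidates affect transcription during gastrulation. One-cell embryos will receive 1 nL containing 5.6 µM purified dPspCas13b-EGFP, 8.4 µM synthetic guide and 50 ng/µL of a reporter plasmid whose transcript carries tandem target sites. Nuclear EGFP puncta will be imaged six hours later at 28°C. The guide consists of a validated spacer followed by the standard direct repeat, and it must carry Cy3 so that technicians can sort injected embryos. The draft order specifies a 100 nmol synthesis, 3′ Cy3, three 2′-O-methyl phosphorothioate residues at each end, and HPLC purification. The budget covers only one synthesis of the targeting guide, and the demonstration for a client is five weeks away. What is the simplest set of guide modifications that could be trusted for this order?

Where does the drafted pattern come from? Protecting three residues at each end is a Cas9 convention, and it suits a guide whose 3′ tail is largely dispensable. In a PspCas13b guide, the spacer is at the 5′ end and the 3′ end is the direct repeat, the hairpin that the protein must recognize.

Could modifying that end matter? Yes. The methyl groups, phosphorothioates and bulky dye would all sit at the base of the hairpin, where they might disturb binding. They may be tolerated, but a validated spacer says nothing about that. A poorly loaded guide would still make embryos fluoresce red, so sorting would not reveal the failure.

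Does Cy3 need to be there? No. It only marks injected embryos, which it can do from the 5′ end, away from the repeat.

Would an unmodified 3′ end survive for six hours? This is the strongest argument for the draft, since naked RNA is vulnerable in embryos. Here, though, purified protein is supplied, so the guide need not wait for translation, and the bound repeat should be sheltered. Guide is in excess, at 8.4/5.6 = 1.5 molecules per protein, so losing the unbound portion should matter little.

Should I leave the spacer unprotected too? Its free end is more likely to be exposed, and three terminal modifications should barely affect pairing. Any effect on cleavage is irrelevant with a catalytically dead protein. I would keep them, along with the synthesis scale and HPLC purification.

What would I order? I would specify 5′ Cy3, 2′-O-methyl phosphorothioate residues at only the first three spacer positions, and a completely unmodified direct repeat. I expect nuclear puncta at six hours, with moderate confidence, since this exact chemistry is untested in your assay. Preassemble the complex before injecting, and run a pilot with and without reporter plasmid as soon as the guide arrives, leaving time to adjust doses before the demonstration.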